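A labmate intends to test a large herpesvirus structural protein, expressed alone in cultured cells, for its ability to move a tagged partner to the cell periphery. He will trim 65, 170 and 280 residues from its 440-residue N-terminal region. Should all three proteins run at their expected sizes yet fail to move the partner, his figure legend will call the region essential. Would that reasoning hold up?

Counting several failed truncations as proof is customary, but nested cuts can share one defect, even with normal-looking bands. A longer deletion can retain partial function, as one herpesvirus construct does for unknown reasons. He should delete all 440 residues and assay two independent clones beside wild type, a null and a shorter truncation, with an immunoblot. Reproducible activity above the null would mean the region is dispensable in this assay, at a stated percentage of wild type. With only the three planned constructs, his legend should say that those truncations abolish transport and leave the requirement open.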